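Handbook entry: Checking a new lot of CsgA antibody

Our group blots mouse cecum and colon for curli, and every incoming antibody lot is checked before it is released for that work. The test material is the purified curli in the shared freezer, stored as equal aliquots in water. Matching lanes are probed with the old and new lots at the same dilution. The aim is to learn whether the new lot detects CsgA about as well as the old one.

1. Treat the aliquot once with 90% formic acid in the hood, then freeze and lyophilize it. Curli in intestinal tissue can remain in the well after one round and warrants three, but this stock is tissue-free, so one normally suffices.
2. Dissolve it in SDS sample buffer and promptly load equal volumes, so both lots see the same amount of antigen.
3. Compare the 15–17 kDa bands at one exposure, since exposure changes apparent strength. Similar bands mean the new lot recognizes CsgA comparably.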